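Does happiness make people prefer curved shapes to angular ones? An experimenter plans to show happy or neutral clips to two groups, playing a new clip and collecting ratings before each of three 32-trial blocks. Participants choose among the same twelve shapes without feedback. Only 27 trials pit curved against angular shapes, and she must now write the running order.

Each choice reflects mood's influence at that moment. This influence can diminish over blocks even though new clips restore the ratings, so trials in different blocks are not interchangeable.

Call the initial group difference D, and suppose a fraction λ survives into each following block. The three blocks then yield D, Dλ and Dλ². If they hold shares w₁, w₂ and w₃ of the critical trials, their average is DR, where R = w₁ + w₂λ + w₃λ².

Reordering the same trials leaves noise roughly unchanged, and standard errors fall with the square root of sample size. Required recruitment therefore scales as 1/R².

Nine trials per block give R = 0.55 at λ = 0.45, roughly tripling recruitment. Even λ = 0.7 nearly doubles it. For any λ below one, R is greatest when w₁ = 1.

She should thus run all 27 trials after the first clip and preregister that contrast. These λ values are only tentative guides, which she can check by plotting pilot choice differences by block.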